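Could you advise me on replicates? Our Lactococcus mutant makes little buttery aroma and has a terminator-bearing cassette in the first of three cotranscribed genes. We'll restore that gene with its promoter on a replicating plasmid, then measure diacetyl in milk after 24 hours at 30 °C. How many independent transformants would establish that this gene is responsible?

Before counting, consider that every replicate will carry added DNA matching the site you damaged. Matching sequences can recombine and mend more than was intended, and replication cannot expose an error that all the replicates share. Your cassette is likely to silence two further genes. If a crossover reconnects them to a promoter, you would credit their aroma to the first gene.

A plasmid carrying only the disrupted gene can restore downstream expression, probably by this route, even in every clone from separate transformations. The evidence is thin, so in Lactococcus treat it as a suspicion. Take your usual three transformants, and run RT-qPCR for both downstream genes on the milk cultures themselves, alongside wild type, mutant and empty vector. Test each clone for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. Credit the first gene if aroma returns while the others stay silent.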